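A nutrient budget is supposed to tell you what a hydroponic crop has absorbed: take what you supplied and subtract what remains. For manganese in aerated tanks, the answer can be double the truth. Much never enters the plants, possibly because it precipitates, and you have to analyse the tissues themselves.

Whenever something has two exits and you recognise only one, you exaggerate the traffic through it.

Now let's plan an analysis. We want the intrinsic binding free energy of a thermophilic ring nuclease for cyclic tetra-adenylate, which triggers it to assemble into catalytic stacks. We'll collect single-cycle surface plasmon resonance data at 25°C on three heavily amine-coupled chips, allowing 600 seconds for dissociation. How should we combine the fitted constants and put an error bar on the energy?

How many exits does our ligand have? The chip is the tank, and dissociation, like uptake, is the exit we recognise. But protomers fixed close together can probably stack and cut the ring, and the weakly held pieces wash away. The fit adds both routes together, so KD rises and the energy looks less favourable. Three chips could agree beautifully on that wrong answer.

You might hope that sandwiching the ligand would tighten binding. For the one nuclease on which this advice rests, it doesn't noticeably, and dense surfaces read about fifty times too weak. That's nearly 10 kJ/mol.

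We have an option the grower lacks, which is to close the second exit by spacing the protein out. Couple a twofold series from 1 µM to around 30 nM, and locate the densities where native KD no longer falls. Check that a non-cleavable analogue gives the same value. Then calculate RT ln KD for independent surfaces on that plateau, and take your mean and error bar from those.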